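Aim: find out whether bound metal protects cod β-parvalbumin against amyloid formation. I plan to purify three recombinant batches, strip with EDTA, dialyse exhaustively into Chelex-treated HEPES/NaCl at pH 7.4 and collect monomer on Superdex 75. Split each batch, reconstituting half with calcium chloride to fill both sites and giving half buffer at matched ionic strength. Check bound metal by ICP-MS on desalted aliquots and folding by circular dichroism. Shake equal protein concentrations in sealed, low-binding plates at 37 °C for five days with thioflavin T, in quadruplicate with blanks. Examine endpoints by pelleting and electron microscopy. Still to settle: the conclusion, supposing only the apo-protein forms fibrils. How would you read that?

For the difference to be attributed to bound calcium, the two halves need to be otherwise alike. Residual EDTA is the main candidate for an exception, since it would be free in the apo half but calcium-bound in the other, and might affect aggregation differently. However, exhaustive dialysis in salt followed by gel filtration should leave very little, and none is added during incubation. ICP-MS on desalted aliquots would reveal incomplete reloading or stray metal in the apo sample.

Stripping might also damage the protein or leave seeds, but you collect monomer before splitting, so both halves share that history. Circular dichroism will show whether calcium restores the helical fold. Ionic strength is matched, and parvalbumin binds calcium tightly enough that filling its sites needs little free calcium, making a general salt effect unlikely. The apo form might expose its cysteine and form disulfide-linked dimers more readily, but with the same buffer and air exposure, that would be a route through which metal loss promotes assembly.

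Thioflavin T could respond differently to the two forms, or miss aggregates in the calcium wells. Pelleting and electron microscopy cover this by showing independently whether the protein stays soluble and whether any deposit is fibrillar. Shaking at 37 °C is harsh for a cod protein, but resistance to that shared challenge is what you are measuring.

I would go ahead as planned. If only the apo-protein forms fibrils and the loaded protein remains folded and soluble, I would conclude that bound calcium protects cod β-parvalbumin against amyloid formation over five days under these conditions, probably by stabilising the native fold. I am fairly confident in that reading, with little risk that a handling difference explains it.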